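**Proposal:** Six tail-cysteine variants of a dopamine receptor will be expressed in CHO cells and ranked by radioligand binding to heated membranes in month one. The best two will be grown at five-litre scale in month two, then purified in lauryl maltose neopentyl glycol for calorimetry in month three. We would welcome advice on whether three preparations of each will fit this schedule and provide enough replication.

**Review:** Three preparations is reasonable, but the schedule eliminates four candidates before any has met the conditions of the real experiment. When a change of environment alters which interactions stabilise a molecule, early rankings can be reproducible and still point the wrong way. Replicating the survivors cannot recover a better candidate already discarded.

The cut here is made in bilayers, whereas calorimetry needs receptor that stays active in micelles. Tail cysteines are often palmitoylated, and in the cannabinoid receptor CB2, removing the acylated one can appear harmless until purification, while a mutant that melts early in membranes can fare almost like wild type in detergent. Whether your receptor does this is unknown, but month two could be spent producing the least suitable variants.

I would revise month one to include small purifications of wild type and every functional variant into the calorimetry detergent, with additives matched. Compare retained binding at a temperature where wild type declines measurably, which should reveal any reversal. Book tandem mass spectrometry for the same month to locate palmitate directly, using unreduced, unalkylated digests and a 238.23 Da cysteine modification. Then assign the three large preparations to the two variants that last best in detergent and preserve any mapped site.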